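An analyst measuring the sugars in cellulose would expect the customary hour in strong acid to serve for any pure powder. Some coarse grades remain partly undissolved, probably because acid enters them slowly, and their glucose reads low. Crystallinity gives little warning, so completeness must be checked against the weighed mass. More generally, a treatment time belongs to the material on which it was established.

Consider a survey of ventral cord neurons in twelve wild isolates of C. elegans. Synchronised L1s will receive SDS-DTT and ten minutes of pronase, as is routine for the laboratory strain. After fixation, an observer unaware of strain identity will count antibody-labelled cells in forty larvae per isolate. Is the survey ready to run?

One exposure is being trusted to open twelve untried materials, and any that yield slowly will under-report their contents. The isolates correspond to the powder grades, and labelled neurons to recovered glucose. An isolate that excludes antibody could thus be credited with fewer neurons. Unlike cellulose, though, larvae must not dissolve completely, so a longer time for all would risk destroying the quick ones.

The survey needs a change. Even without known cuticle defects, strains range from 7 minutes to 15–30, for reasons unknown, and an occasional one withstands 30. Pilot every isolate. In the survey itself, view 1–2 µL from each tube every few minutes, and add 900 µL of L-15 with serum at the first rise in fragments and single cells. Record each time, and report an isolate still intact at 30 minutes as unscorable.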